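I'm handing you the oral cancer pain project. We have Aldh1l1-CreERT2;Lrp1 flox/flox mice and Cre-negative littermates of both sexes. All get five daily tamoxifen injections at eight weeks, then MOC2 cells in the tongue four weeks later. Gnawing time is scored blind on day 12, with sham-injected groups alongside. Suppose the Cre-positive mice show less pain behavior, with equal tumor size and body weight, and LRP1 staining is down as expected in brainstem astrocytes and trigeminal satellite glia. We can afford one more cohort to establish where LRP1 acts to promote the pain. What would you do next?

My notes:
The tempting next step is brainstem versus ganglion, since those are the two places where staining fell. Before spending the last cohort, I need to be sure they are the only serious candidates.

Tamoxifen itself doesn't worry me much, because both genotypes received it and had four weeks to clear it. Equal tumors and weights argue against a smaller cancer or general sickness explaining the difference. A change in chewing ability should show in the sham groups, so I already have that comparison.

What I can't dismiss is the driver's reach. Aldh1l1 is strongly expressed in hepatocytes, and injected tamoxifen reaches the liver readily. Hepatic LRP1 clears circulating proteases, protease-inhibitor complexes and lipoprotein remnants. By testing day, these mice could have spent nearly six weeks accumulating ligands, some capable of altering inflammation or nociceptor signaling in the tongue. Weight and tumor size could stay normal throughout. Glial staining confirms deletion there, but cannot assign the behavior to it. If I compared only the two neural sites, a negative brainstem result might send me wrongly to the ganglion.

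Have I covered the whole pain pathway, though? It starts in the tongue, where Schwann cells lie beside both axons and cancer cells. Calling this an astrocyte driver gives me no assurance about them, especially when it already deletes in one kind of peripheral glia. Whether it actually reaches them is something only experimental work on the line can tell. That work indicates that it does: Aldh1l1 appears in S100-positive cells of tumor-bearing tongue, and staining for a floxed protein can drop in tongue nerves. The evidence is thin and doesn't establish efficiency, but I should expect some LRP1 loss at the tumor itself.

Before assigning animals, I'll co-stain first-cohort tongues for LRP1 and S100, outlining nerves independently of LRP1 and comparing with Cre-negative littermates. A partial drop would count, since axonal signal should remain. Unless those nerves prove unrecombined, I'll use the cohort to compare Schwann-directed deletion in the tongue with local deletion in brainstem astrocytes and in satellite glia, each against matched controls. Afterward I'll verify deletion at all three sites and in liver, and credit a site only if restricted loss there reproduces the relief.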